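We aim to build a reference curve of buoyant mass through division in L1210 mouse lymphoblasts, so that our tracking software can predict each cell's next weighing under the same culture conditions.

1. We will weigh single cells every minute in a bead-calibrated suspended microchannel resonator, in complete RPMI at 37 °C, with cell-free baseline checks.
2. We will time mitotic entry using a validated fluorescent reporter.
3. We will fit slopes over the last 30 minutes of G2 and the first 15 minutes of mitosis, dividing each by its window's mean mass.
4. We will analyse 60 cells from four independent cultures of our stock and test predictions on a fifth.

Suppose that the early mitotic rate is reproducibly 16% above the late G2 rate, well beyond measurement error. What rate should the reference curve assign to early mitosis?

The curve has to predict the next buoyant mass reading, so I need to ask whether the extra 16% is something the resonator will see again in another cell. It need not represent faster protein synthesis to belong there.

My first concern is that cells swell as they enter mitosis. However, buoyant mass is the cell's mass minus that of the medium it displaces, and incoming water has almost the same density as RPMI, so it should contribute very little. Ions entering with that water could contribute, as could increased nutrient uptake or reduced export of material. I cannot separate these with this design, but each would be a real change in the quantity being predicted. Even a small effect of mitotic shape or stiffness on the reading should recur under the same measurement conditions.

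I also wonder whether the later window looks faster simply because the cells are larger by then. Each slope is divided by its own window's mean mass, so that is already accounted for. Instrument drift is covered by the cell-free baselines and would have no reason to line up with mitotic entry in cells dividing at different times. An error in the bead calibration factor would cancel in the normalised rates.

The 15 minute window gives a noisier slope than the 30 minute one, but the difference is stated to be reproducible and well beyond measurement error. Entry is timed by a validated reporter, so the boundary is not being chosen from the mass trace itself, and small timing errors would more likely blur the difference than create it. Four independent cultures make a peculiarity of one flask unlikely. This stock might differ from other L1210 stocks, but the predictions are for the same cells in the same conditions, and the fifth culture tests exactly that use.

I find no reason to flatten or correct the increase, and I am confident the outline can go ahead as written. For the first 15 minutes of mitosis, I would assign the measured rate per unit mass, 1.16 times the late G2 value, which the software should multiply by each cell's current buoyant mass to get its expected rate of gain.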